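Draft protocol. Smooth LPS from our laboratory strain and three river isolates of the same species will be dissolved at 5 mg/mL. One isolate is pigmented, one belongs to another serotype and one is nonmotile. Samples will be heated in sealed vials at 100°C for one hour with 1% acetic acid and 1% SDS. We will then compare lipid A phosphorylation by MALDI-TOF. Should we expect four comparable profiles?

Comments. Evaporation during boiling needn't concern us, as the vials are sealed. The weaker assumption is that one strength and duration serve samples of different origin. A fixed stopping point favours those that are ready by then. In platelet testing, citrated blood diluted with calcium responds poorly to an activating peptide minutes after collection, for unknown reasons, while blood in plain saline already responds fully.

You may well get four clean spectra without four complete reactions, since intact LPS is scarcely detected. A slow-cleaving isolate would yield less lipid, perhaps with atypical phosphorylation. The other serotype is the likeliest suspect, although it may behave normally.

Standard hydrolysis can fail within a species, probably through differences in the LPS core. Fourfold acid, SDS and time may be needed, but that figure rests on little evidence, so add these steps:

1. Pilot every new isolate beside a known cleaver, looking for loss of the O-antigen ladder on a silver-stained gel.
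2. Where it remains, try 2% acid and SDS, then 4%, sampling hourly for four hours. Choose the mildest success.
3. Confirm escalated samples using independent LPS and 1 M acetic acid.
4. Give an easily cleaved strain both standard and stronger treatments, and look for 80 Da phosphate losses before calling differences biological.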